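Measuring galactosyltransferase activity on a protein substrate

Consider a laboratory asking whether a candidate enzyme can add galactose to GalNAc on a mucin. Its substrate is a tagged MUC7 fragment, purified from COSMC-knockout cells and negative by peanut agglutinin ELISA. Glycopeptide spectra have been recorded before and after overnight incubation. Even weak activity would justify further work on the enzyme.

Analysts usually search the starting material for Tn alone, which credits any galactose found later to the enzyme. Yet COSMC loss removes only the synthase's chaperone, and minor core 1 may already be present, unseen by the lectin.

Search both datasets with variable HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine, and count only an increase over the starting level as activity. Findings on this background are inconsistent across laboratories, so examine each substrate lot. When the baseline must be zero, use verified substrate from cells lacking the synthase, C1GALT1.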